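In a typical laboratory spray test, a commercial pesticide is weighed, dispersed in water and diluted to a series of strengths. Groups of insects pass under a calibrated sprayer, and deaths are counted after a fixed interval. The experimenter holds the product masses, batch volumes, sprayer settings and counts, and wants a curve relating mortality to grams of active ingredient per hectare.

Assay the product and spray solutions, and calculate exposure from measured concentration and measured deposit. The reason emerges from following the ingredient to the insect.

A mass m (g) of product with true content C (g/kg), made up to V litres, gives a concentration S = mC ÷ (1000V). A deposit D (L/ha) then delivers S × D grams per hectare. The nominal rate substitutes the label content L and calibrated deposit D₀, so:

Delivered rate ÷ nominal rate = (C ÷ L) × (D ÷ D₀).

Calibration usually holds the second factor within several percent of one. It cannot touch the first, which, on limited evidence, can lie anywhere from about three quarters to about 1.4. That factor multiplies every dose, so the curve slides sideways without looking any noisier. Weak product makes the substance appear safer, and strong product exaggerates its toxicity.

Hence, determine C chromatographically on three portions against a certified standard. For a target rate R, weigh m = 1000RV ÷ (DC). Measure S at loading, since settling or degradation can change it, and measure D by weighing sprayed discs. Plot mortality against S × D.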